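An interneuron can glow with a reporter of Htr3A-Cre activity and still carry the NMDA receptor currents that the enzyme was meant to abolish. Such escape is common with this driver, and unexplained. Averaging all glowing cells understates what receptor loss does, so each must be tested.

A fly driver for the neuropeptide sNPF errs the other way. It leaves most of the peptide's clock neurons unmarked, perhaps because it captures their gene regulation incompletely. What unites the cases is that a genetic tool reaches fewer cells than its name promises.

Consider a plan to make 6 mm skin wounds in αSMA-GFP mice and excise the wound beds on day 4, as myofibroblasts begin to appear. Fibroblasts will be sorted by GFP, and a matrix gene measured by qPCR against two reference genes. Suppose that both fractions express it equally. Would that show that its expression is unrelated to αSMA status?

The inference requires the unmarked group to be free of marked-class cells, and any that slip through draw the averages together. Dark myofibroblasts would correspond to the overlooked clock neurons, and would blunt the contrast as the escaping interneurons do. A real myofibroblast gene could be discarded. Unlike in the interneuron case, however, checking the glowing cells would not reveal the fault.

In infarcted hearts, roughly nine in ten green cells contain αSMA on day 4, while four in five αSMA-positive cells show no GFP. Lag is the probable reason, and by day 10 agreement is above 90% in each direction. Skin may behave differently, so the conclusion must await a check.

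Stain day 4 wound fibroblasts for αSMA, and score the dark fraction especially. If more than about a tenth of it stains, repeat the comparison on a later day validated the same way, or sort on αSMA protein using a piloted, RNA-preserving fixation.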